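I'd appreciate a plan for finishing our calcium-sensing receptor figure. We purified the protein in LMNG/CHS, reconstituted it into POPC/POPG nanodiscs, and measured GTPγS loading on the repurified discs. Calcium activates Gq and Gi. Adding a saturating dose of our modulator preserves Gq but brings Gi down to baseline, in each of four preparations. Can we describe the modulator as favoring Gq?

Which G proteins a receptor activates depends on its surroundings as well as its ligands. A response that vanishes in detergent micelles therefore needs retesting in lipid. Your measurements were made in nanodiscs, so the receptor already had a bilayer and that concern does not apply.

Go ahead with the usual analysis. Plot each preparation, compare treatments with ligand-free discs using Dunnett's test, and directly compare calcium with and without modulator for each G protein. If those tests bear out the pattern, report that the modulator favors Gq over Gi in POPC/POPG nanodiscs.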